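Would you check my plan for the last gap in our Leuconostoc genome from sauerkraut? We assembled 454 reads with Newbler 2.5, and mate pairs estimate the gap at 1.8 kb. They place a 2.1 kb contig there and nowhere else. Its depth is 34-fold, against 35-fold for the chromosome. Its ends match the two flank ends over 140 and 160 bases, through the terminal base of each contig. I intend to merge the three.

Merge the three contigs at their overlaps, counting each shared stretch once. Your plan is sound. Orient the middle contig as the mate pairs indicate, align its ends to the flanks, and take the consensus. Subtracting the 300 overlapping bases from 2.1 kb leaves 1.8 kb of new sequence, which agrees with the gap estimate.

Joins need extra care when the bridging contig is a repeat collapsed from several loci. Such a contig has a multiple of the normal depth, and its tip can continue into the flank of one copy. At the other copies, that tip disagrees and has to be trimmed in favour of the unique flank. Your depth ratio is 34 divided by 35, or about one, so this is single-copy sequence with no second locus to contribute a foreign tip. Its single placement and complete overlaps fit that reading. The ordinary end-to-end merge applies, and there is nothing to trim.

Afterwards, remap the read pairs as you would for any join. If depth stays even and correctly spaced pairs span both junctions, record the gap as closed.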